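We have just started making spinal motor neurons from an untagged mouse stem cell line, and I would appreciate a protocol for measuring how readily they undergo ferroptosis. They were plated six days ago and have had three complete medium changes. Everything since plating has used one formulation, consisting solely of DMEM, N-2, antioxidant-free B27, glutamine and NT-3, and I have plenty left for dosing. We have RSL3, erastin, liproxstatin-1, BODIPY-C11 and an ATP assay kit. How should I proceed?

You can run a standard dose response in your current medium. Neuronal recipes can mislead when they contain β-mercaptoethanol, which may conceal RSL3 sensitivity even alongside antioxidant-free B27. Your formulation has no such additive, and three full changes make earlier carryover negligible. You need no reformulation or second medium arm.

1. Choose healthy wells of similar density from one differentiation, allowing at least three per condition.
2. Prepare thirteen twofold RSL3 dilutions in your medium, giving final concentrations from 2 µM to roughly 0.5 nM. Keep DMSO constant throughout.
3. Reserve wells for vehicle alone, and fill some cell-free wells with medium to measure background.
4. Set up a parallel RSL3 series containing 1 µM liproxstatin-1. It should prevent the killing if that killing is ferroptotic.
5. Incubate for 24 hours, inspect the neurons and measure ATP.
6. Express survival as 100 × (treated − blank) / (vehicle − blank). Fit a sigmoidal curve against log concentration, and use it to obtain the EC50 and later working doses.
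7. In separate wells, measure BODIPY-C11 oxidation at an effective dose before the cells disintegrate. Your untagged line has no GFP to overlap with the dye.
8. If you also try erastin and see no death, measure Slc7a11 expression before interpreting that result. Motor neurons may lack the transporter it blocks while remaining sensitive to RSL3.
9. Repeat with independent differentiations, and report the EC50 with its spread and your medium recipe.

With rescue and lipid oxidation confirmed, you can take the curve at face value as your cultures' sensitivity under these conditions. Experience with β-mercaptoethanol differs between groups, so should a future protocol call for it, measure its influence using sister wells with and without it. The present experiment can go ahead as described.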